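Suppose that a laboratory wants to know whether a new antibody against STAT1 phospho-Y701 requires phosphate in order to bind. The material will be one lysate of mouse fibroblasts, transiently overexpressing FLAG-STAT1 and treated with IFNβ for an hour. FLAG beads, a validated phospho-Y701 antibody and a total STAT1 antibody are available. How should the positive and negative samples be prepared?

Uneven transfection is the customary concern, but both samples will come from a single lysate. A subtler point is that a protein made in excess may be modified independently of its normal trigger. Overexpressed STAT1 can acquire phospho-Y701 without interferon signaling, which misleads anyone who takes the band as proof of a working receptor. That may well happen here. The question, however, concerns antibody binding, and phosphorylated Y701 is the same epitope whichever kinase produced it.

The ordinary phosphatase test therefore serves. Capture FLAG-STAT1, wash away any phosphatase inhibitors, and divide the beads. Incubate half with lambda phosphatase in its manganese-containing buffer for 30 minutes at 30 °C, and half in buffer alone. Blot with all three antibodies. A phosphate-dependent antibody should lose its band along with the validated one, while total STAT1 stays unchanged.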